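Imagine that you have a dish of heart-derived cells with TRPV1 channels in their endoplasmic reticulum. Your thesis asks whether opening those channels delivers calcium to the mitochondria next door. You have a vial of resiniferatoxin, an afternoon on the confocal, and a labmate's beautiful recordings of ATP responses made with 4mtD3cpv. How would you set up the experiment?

Pick mito-R-GECO1, even though you give up the ratio. ATP produces a flood, but these channels produce a trickle, and your labmate's less sensitive probe can miss it entirely. Next, work up to about 10 µM resiniferatoxin, adding it with the camera running, and measure brightening relative to baseline and vehicle. Watch those first minutes, because if you return half an hour later, you may find that matrix calcium has fallen. The evidence here is slim, so confirm that the ER releases calcium and that pH does not explain your signal.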